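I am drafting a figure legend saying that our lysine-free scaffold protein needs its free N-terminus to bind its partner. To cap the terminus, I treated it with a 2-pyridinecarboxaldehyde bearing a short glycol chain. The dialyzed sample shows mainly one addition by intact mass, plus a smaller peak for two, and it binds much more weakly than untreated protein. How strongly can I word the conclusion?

Hold that claim until you know what you capped. Lacking lysines does not guarantee terminal labeling, and your doubly modified peak shows that something else reacts and stays attached. Even molecules with one cap could carry it there, blocking binding directly. Little is known about these sites, so check yours by digestion and tandem MS. Because placement and persistence vary with each pairing of protein and reagent, also try another pyridinecarboxaldehyde and a triazolecarbaldehyde. Repeat the binding assay with a conjugate confirmed to carry one terminal cap on the day you use it.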